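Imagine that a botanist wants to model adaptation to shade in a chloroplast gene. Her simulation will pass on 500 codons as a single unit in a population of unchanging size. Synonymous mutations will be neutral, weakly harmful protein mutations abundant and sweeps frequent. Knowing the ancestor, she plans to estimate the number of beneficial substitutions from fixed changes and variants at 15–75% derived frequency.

1. Complete linkage ties weakly harmful mutations to beneficial ones here. What follows?

Sweeps fix both. In such simulations, the 15–75% McDonald–Kreitman estimate treats the harmful hitchhikers as adaptive and runs high.

2. How can she reduce this error?

She should count every unfixed variant at 15% or above, then calculate kA − kS × PA/(PS + 1). Here k counts substitutions and P variants, either amino-acid-changing (A) or synonymous (S).

3. Is the answer then exact?

It need not be, but it is less biased, so she should use the wider window.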